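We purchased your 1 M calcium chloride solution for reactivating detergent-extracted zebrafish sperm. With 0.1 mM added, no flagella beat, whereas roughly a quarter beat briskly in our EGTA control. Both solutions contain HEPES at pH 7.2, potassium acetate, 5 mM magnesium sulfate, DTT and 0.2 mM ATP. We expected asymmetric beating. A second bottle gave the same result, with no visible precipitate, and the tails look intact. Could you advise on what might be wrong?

The likeliest explanation is that 0.2 mM ATP is too high for this much calcium. In demembranated zebrafish sperm, more ATP gives a faster beat but fewer beating cells, and near pCa 4, which your 0.1 mM gives, it can stop them all while some still beat in EGTA. The mechanism is unknown. Two bottles giving the same result makes a faulty stock unlikely, and that little calcium will not deplete MgATP with 5 mM magnesium present.

Try 50 µM ATP in both solutions, with 50 µM ADP to make beat frequencies more uniform. The limit may vary with buffer, so compare 50, 100 and 200 µM ATP, and use whichever gives the most steadily beating cells in calcium throughout, accepting a slower beat.

If that fails, add 2 mM EGTA, adjusted to pH 7.2, to a stopped sample. The outcome helps separate three causes:

- If beating returns, it was reversible calcium arrest, particularly if the stopped tails were hooked or strongly curved. Lower the free calcium.
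- If it stays stopped while a control of the same age beats, calcium-activated proteolysis is possible, even in tails that look intact. Extract on ice with EGTA, and include about 10 µM leupeptin or E-64.
- If the control has also faded, the preparations are running down. Use them within minutes and alternate the order of conditions.

To look for asymmetric beating at lower calcium, prepare your buffer with 2 mM EGTA and 0, 0.7, 1.7 and 2.0 mM calcium chloride. These give nominally zero and roughly 0.1, 1 and 20 µM free calcium. Confirm the values in MaxChelator, as the last is very sensitive to pipetting. Work from a 100 mM dilution of the stock, and readjust the pH afterwards because calcium releases protons from EGTA.

A quarter beating is also a low baseline, so if lowering ATP doesn't improve it, try shorter or milder extraction, fresh DTT and BSA-coated chambers with spacers. If no calcium level gives sustained asymmetric beating, film while perfusing calcium onto beating flagella to catch the waveform change before they stop.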